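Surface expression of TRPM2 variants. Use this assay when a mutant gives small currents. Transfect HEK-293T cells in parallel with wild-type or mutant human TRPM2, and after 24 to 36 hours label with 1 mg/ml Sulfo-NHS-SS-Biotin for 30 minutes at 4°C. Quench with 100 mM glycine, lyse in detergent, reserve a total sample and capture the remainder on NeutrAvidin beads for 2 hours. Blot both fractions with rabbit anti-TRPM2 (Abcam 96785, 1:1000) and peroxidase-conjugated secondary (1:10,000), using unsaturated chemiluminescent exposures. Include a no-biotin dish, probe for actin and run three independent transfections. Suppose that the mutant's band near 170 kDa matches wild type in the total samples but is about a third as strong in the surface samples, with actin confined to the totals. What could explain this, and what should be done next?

Your matching totals argue against poor expression, and the absence of actin from the surface fractions argues against labelling of leaky cells. Provided the no-biotin lane is clean, the difference lies in how much channel was labelled at the surface and recovered.

One alternative is that the mutant labels less well, since the reagent reacts with accessible amines. Losing two thirds of the signal would require a substantial loss of exposed lysines, however, and a tetramer needs very few biotins to be captured. That is unlikely unless your mutation removes an extracellular lysine or rearranges the outer pore. Altered antibody recognition is also a poor explanation, because it would weaken the total band too.

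The likeliest reading is that the mutant is made normally but has about a third of the wild-type surface abundance, through impaired folding or export, or faster internalisation. Next, quantify surface-to-total ratios across your three transfections and compare them with current densities under matching conditions. Currents near a third of wild type would be explained by channel number alone, whereas much smaller currents would indicate an additional gating or conductance defect, calling for agonist concentration-response curves or single-channel recordings. If you need the trafficking mechanism, use ER co-staining and a reversible biotin internalisation assay.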